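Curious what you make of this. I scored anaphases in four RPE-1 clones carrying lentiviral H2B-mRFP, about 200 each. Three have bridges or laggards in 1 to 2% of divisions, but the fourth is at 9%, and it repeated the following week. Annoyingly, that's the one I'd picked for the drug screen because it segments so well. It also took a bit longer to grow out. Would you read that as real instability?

Yes, I'd treat it as real and move the screen to another clone. About 18 abnormal anaphases against two to four, repeated a week later, isn't sampling noise, and the slow outgrowth fits.

My first suspect is too much H2B-mRFP, since clones that segment beautifully are often the brightest. High expression can disturb chromatin and makes cells more sensitive to imaging light. Next is a clone that became aneuploid or tetraploid, or picked up a damaging insertion. Brighter chromatin also makes thin bridges easier to spot, although that wouldn't explain the slow growth.

The quickest check is to fix all four clones and the parental line without prior imaging, stain with DAPI and score about 300 anaphases each, blind and in that channel alone. If the fourth stays high, the instability is intrinsic and I'd retire it. If it drops to the parental rate, suspect phototoxicity, which less light may fix. If the others rise to match it, you were missing their errors.

Alongside that, run flow cytometry for mRFP intensity and DNA content, which will reveal overexpression or tetraploidy in an afternoon. I wouldn't chase the mechanism further unless it interests you.

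For the screen, take whichever of the other three grows most like the parental line, and keep a second for confirming hits. Dimmer nuclei usually segment well with 2 × 2 binning and StarDist or Cellpose, so try those before raising the illumination. Check mycoplasma and copy number against your parental stock, remembering that RPE-1 normally carries a 10q gain, then freeze enough early vials to cover the whole screen.

If none is usable, transduce again at an MOI of 0.3 or below and sort a pool with low to moderate expression, which also averages out clonal quirks.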